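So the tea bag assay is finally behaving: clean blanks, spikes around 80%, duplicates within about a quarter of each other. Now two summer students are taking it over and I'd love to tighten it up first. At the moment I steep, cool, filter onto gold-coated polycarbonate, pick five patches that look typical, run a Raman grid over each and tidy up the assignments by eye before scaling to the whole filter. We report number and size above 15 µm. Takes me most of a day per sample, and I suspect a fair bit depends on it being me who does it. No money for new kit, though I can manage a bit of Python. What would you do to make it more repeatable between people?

I'd first replace the five typical patches with positions chosen by a script, since choosing by eye is probably your biggest operator effect. Divide the wetted area into equal-area rings and sectors and draw a random field in each, so that the centre and rim are fairly represented. Use about 20 smaller fields with the same total area, adding more by a fixed rule until you reach at least 100 particles, which gives roughly 10% counting error.

Next, count and size particles from dark-field images, using a local threshold tuned on hand-marked fields, and identify each with one spectrum of about 20 s near its centre. This should save time, and fast grids can shrink, split or miss particles because weak spectra, especially at edges, go unassigned. That loss doesn't show up in every lab, so check by overlaying a grid on its photo and taking longer spectra from unassigned particles. Keep the grid, at about 5 µm steps with longer exposures, if the images miss particles.

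Then turn your tidying into rules. Fix the baseline correction, reference library and match threshold, tuning them on your spectra, spikes and blanks. Have Python outline the particles, apply the 15 µm cutoff to one size definition and count only those centred inside each field. Send borderline matches for blind review, and log every override.

Put the water volume, temperature, steeping and cooling times, rinses and Raman settings on one page, with a daily silicon check and a blank per batch. Load filters lightly, since touching particles merge.

Before handing over, have all three of you measure the same three filters, then prepare your own replicates. That separates measurement differences from preparation differences. If people agree as closely as your duplicates do and spike recovery holds, you're ready.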